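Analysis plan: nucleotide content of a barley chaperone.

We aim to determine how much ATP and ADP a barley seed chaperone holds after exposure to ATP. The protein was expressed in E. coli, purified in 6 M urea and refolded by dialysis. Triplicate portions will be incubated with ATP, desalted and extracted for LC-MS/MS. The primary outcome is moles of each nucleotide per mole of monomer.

Conventionally, only an ATP-only blank is subtracted, but this misses host ATP and ADP, which can stay with a protein through urea and dialysis. We will therefore also process buffer alone and same-batch chaperone that never receives ATP. For each nucleotide, using each sample's recovered monomer, we will report total occupancy, (protein with ATP − ATP alone)/monomer; baseline, (protein without ATP − buffer)/monomer; and their difference. Only a difference exceeding replicate uncertainty will count as added binding. The background is probably small, but evidence is sparse, so every preparation will be measured.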